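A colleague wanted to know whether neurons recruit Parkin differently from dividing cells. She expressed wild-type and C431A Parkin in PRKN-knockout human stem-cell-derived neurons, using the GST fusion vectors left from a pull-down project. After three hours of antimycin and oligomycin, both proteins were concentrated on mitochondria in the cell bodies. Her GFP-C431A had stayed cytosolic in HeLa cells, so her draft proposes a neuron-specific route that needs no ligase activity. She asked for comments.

Most people would first repeat the staining with more neurons and a wild-type control. That would reproduce the picture without explaining it, because the tag changed along with the cell type.

Parkin normally amplifies its recruitment by depositing ubiquitin, which PINK1 phosphorylates into further docking sites. GFP- or HA-tagged C431A lacks this feedback and accumulates poorly. Dimeric GST or oligomeric Ash restores visible recruitment even in non-neuronal cells, probably because each molecule bound to scarce phospho-ubiquitin brings partners with it. The tag alone could explain her whole contrast.

I recommend the following work.

1. Check the oligomeric state of every tag, and confirm that PINK1 is intact. With GST, mitochondrial C431A is the expected outcome.
2. Express wild type and C431A with both HA and GST in the same batch of neurons. This is the decisive step. Wild type is recruited with either tag, so it cannot reveal rescue by itself.
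3. Add GST-C431A carrying A320R. This disrupts phospho-ubiquitin binding and should abolish recruitment that depends on it.
4. Treat every construct with the depolarizing drugs or vehicle for three hours. Score mitochondrial enrichment in over 100 cells per condition in each of three experiments.
5. Use a Phos-tag gel if confirmation of Parkin phosphorylation is needed.

If HA-C431A stays largely cytosolic while HA wild type and GST-C431A translocate, the neuron-specific claim should go. If HA-C431A also translocates well, the idea deserves further study. Tag rescue is known from overexpression in one cell line, so the neurons need this direct test. Recruitment would not establish normal kinetics or restored mitophagy.

She could later use the effect on purpose to look for E2 partners, pairing Ash-Parkin C431A with E2s fused to tetrameric Azami-Green so that transient binding produces foci.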